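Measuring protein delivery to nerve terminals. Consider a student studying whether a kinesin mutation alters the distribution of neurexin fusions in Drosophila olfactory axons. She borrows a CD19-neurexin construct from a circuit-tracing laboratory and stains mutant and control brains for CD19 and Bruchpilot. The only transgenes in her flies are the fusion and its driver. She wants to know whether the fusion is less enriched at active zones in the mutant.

Such images arise when antibodies bind the fusion, so unsaturated intensity reflects its local abundance. Trouble begins when a synthetic Notch receptor is added to identify partners. Even enriched neurexin ligands can then label unconnected neurons, and constructs must be chosen by testing known non-partners. Laboratories differ on this, so anyone tracing should check locally.

These flies have no such receptor, and the question is location itself. Staining is therefore appropriate. The student should divide background-subtracted CD19 intensity at Bruchpilot puncta by that on shafts, then compare genotypes using animals as replicates.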